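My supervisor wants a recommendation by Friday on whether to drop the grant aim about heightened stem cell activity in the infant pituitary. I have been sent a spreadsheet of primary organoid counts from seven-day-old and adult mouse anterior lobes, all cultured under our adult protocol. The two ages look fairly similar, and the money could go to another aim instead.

Counts like these come from placing neonatal cells in a rich cocktail tuned for adults, which curbs their growth and can conceal a large advantage. I cannot drop the aim on that basis. I will recommend dividing at least three fresh preparations per age between the full cocktail and base medium with only RSPO1, EGF, SB202190 and cholera toxin added. The age gap in that leaner medium should guide our decision. As the recipe is not widely validated, I must see that pups gain without adults losing yield.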